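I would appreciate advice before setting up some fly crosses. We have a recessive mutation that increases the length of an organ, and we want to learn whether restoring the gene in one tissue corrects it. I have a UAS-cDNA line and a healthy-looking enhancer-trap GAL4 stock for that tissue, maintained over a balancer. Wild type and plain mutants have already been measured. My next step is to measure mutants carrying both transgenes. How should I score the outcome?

Score it against mutants carrying the same driver without the cDNA. An enhancer trap can disrupt its host gene and modify your mutant even though the driver stock looks healthy. Against plain mutants, enhancement hides rescue and suppression imitates it.

Look up the insertion site and whether it is homozygous lethal. Then raise wild type (W), driver-only mutants (D) and mutants with both transgenes (R) together, matching the driver chromosome and any reporter in D and R. Using the means, report D − R with its confidence interval and the fraction rescued, (D − R)/(D − W).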